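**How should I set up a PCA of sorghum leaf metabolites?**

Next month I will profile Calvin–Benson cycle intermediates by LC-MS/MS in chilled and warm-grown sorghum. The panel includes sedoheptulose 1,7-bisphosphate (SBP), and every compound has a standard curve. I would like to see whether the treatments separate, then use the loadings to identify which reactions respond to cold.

In maize and cassava leaves, much of the measured SBP can take up no label from ¹³CO₂, so its total can exaggerate the photosynthetically active amount. For sorghum that is a risk, and standard curves cannot test it.

Run your PCA twice with identical scaling, deleting the SBP column the second time. Trust the patterns that appear in both. If a claim needs SBP, give leaves from each treatment ¹³CO₂ for 30 and 60 minutes and check that SBP labels like neighbouring intermediates. Without that check, present the claim as unvalidated.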